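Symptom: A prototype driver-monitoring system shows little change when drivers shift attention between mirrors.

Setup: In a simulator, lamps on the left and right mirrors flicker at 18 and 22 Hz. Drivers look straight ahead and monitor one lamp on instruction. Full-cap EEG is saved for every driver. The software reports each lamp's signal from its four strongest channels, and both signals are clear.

Possible cause: Attention may alter the signal on the lamp's own side of the head, although the response peaks on the opposite side. The strongest channels can miss this, even when chosen with conditions pooled.

Fix: Search both hemispheres with a cluster-based permutation test. For each lamp, compute every driver's attended-minus-unattended map. Threshold paired t-values at p < .05 and sum adjacent same-sign values. Randomly sign-flip whole maps at least 1,000 times, recording the largest absolute sum. Accept clusters whose absolute sums exceed that distribution's 97.5th percentile, which corrects for two lamps.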